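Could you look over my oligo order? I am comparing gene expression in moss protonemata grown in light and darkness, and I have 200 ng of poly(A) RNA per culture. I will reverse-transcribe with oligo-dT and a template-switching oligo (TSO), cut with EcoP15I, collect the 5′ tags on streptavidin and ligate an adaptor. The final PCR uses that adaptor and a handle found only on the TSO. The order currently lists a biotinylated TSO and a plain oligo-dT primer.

Order both oligos with 5′ biotin-TEG, including the oligo-dT primer. Labeling only the TSO looks right because you want only 5′ ends, but a plain primer can give rise to byproducts that contain its own sequence and waste reads. The modification suppresses them.

One untested explanation is that reverse transcriptase copies the primer out to its free 5′ end and then switches onto the TSO. The product would have both biotin and the handle, allowing it to pass as a tag. A bulky end group would hinder that switch.

Your beads will now collect poly(A)-end fragments too. Those lack your TSO handle, so they should not amplify exponentially in the final PCR.

Use about 1.2 µM of each oligo for reverse transcription. After hydrolyzing the RNA, make double-stranded cDNA in about three PCR cycles, again with biotin-TEG on both primers, and continue as planned.

The evidence is thin and the size of the benefit is unknown. Sequence a pilot and measure the fraction of unfiltered reads containing the oligo-dT primer's sequence in either orientation.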